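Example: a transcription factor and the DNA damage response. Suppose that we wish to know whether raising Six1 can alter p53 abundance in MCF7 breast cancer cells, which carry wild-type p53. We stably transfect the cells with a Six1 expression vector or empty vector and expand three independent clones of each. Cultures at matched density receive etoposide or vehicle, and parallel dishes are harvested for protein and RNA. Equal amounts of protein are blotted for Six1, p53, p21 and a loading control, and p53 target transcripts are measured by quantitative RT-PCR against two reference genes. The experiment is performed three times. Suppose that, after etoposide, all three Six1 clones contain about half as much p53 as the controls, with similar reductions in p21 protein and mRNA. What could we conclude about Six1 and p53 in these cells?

We could conclude that raising Six1 lowers the amount of p53 in etoposide-treated MCF7 cells by about half, and that induction of the p53 target p21 is weakened accordingly.

The agreement among three independent clones makes an accident of integration site or clonal selection unlikely. The empty-vector clones have been through the same transfection and selection, the cultures were matched for density, and the result held over three experiments. Because p21 mRNA falls along with p21 protein, the loss of p53 appears large enough to affect its transcriptional output.

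We might wonder whether the vector produces more Six1 than a tumour ever would. That would matter if we were claiming that naturally occurring amounts of Six1 suppress p53 in patients. Our question, however, was whether raising Six1 can alter p53 in these cells, and a high dose is a legitimate way to find out. It can, and the next step is to ask whether p53 is being made more slowly or degraded more quickly.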